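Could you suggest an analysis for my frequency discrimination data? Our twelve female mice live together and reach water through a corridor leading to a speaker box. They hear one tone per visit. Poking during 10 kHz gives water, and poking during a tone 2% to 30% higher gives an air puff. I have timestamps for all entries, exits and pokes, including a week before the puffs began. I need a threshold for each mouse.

Most people would start by treating every visit as a trial. However, mice often pop in and straight out with no apparent interest in water. Scoring that as withholding pushes both hits and false alarms upward, compressing d′ and raising thresholds.

Begin with your puff-free week. Plot safe-visit durations separately for visits with and without pokes. If there is a sharp, brief, pokeless peak, choose a cutoff that covers it while catching almost no pokes. Fix it before seeing any d′. If there is no such peak, keep everything.

Remove visits below the cutoff for both tones, whatever the response, and retain longer pokeless ones.

For each mouse and difference, calculate (pokeless visits + 0.5)/(visits + 1), giving H for punished visits and F for safe visits on the same days. Compute d′ = z(H) − z(F), where z is the inverse normal cumulative distribution, and interpolate to d′ = 1.

Present filtered and unfiltered thresholds together, and try nearby cutoffs. If punished visits lose the larger share, you are probably discarding some real avoidance. Distrust the filter if H collapses.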